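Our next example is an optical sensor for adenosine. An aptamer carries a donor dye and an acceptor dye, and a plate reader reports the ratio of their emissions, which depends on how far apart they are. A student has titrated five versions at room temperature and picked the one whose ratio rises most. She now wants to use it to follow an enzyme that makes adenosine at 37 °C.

Ask yourselves what that ratio measures. It responds to the difference between the free and bound shapes, and warming can change the free shape. Where the two resemble each other, adenosine binds and the dyes report almost nothing. Elsewhere, binding might separate dyes that it previously brought together. Her favourite could go dark as a reporter, and a rejected version could be the best at 37 °C.

She should titrate all five at 21, 25, 35 and 37 °C, in at least triplicate, beside labelled nonspecific DNA. At every temperature she waits for a constant ligand-free ratio, steps the concentration up with 15-minute incubations, and subtracts that blank to get a signed R. Responses well above the control are fitted to R = Rmax·c/(KD + c), where c is free adenosine. She then chooses a version that is strong and consistent in direction around 37 °C.

This reasoning is extrapolated from a little transistor work, so she should check any null by calorimetry. Because that detects binding without needing a shape change, it should still register a silent binder.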